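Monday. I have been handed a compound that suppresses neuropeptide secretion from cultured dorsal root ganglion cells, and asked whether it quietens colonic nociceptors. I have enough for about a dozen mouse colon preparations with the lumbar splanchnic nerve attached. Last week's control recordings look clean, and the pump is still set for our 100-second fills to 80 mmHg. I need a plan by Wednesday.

Those fills recruit no detectable substance P, so I could miss a working inhibitor. I need prolonged, high pressure, where the peptide supplies around a third of the response.

I'll set 1 mL/h, run two ramps to 40 mmHg, add compound or vehicle, then climb once to 120 mmHg, aiming for 10 minutes. I'll express firing above rest as a percentage of the second mild ramp's peak increase and compare curves. This approach has thin support, so I'll include 10 µM aprepitant. Unless that lowers firing, a negative result tells me nothing.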